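I nearly took agreement between two isotopic mixtures to mean that a surfactant film has one structure. But in neutron reflection, a third can show no underlying patches, possibly because deuterium alters assembly. Forcing a shared structure risks distorting other fitted layers.

Molecular energy models have a related trouble. Pin their single-atom terms to the average training energy, and the interactions warp to compensate, giving unphysical drops, probably for lack of a deep binding well. Both fits conceal a bad premise by adjusting something else.

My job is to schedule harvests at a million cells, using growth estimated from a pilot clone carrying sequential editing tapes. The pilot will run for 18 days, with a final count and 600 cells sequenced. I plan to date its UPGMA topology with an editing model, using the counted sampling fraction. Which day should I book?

I too would be imposing an untested structure and letting free quantities compensate. My topology is the shared film structure, and my dates are the layers that distort. Evidence is sparse, but such re-dating can more than double growth, probably because misplaced cells crowd divisions early. I could harvest far too soon.

Unlike atomic energies, my topology has no independent reference, so I'll infer it jointly with the times, or failing that just rescale the UPGMA tree to 18 days. I'll estimate the sampling fraction, since fixing it can bias the net rate, r. Once exp(18r) roughly matches the pilot count, I'll book day ln(1,000,000)/r.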